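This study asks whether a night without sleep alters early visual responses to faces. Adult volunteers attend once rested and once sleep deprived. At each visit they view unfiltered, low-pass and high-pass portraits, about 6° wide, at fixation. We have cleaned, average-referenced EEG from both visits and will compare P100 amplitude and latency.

All conditions will be scored at PO7 and PO8. Small, central high-pass faces can drive O1, Oz and O2 negative during the P100, so an occipital cluster could mix opposite polarities in that condition alone, shrinking its amplitude and distorting its latency.

Because reports of this reversal are mixed, we will first plot all five electrodes, with scalp maps near 100 ms, for each image type and visit. A collapsed waveform could conceal it. Sites will qualify only by peaking positively in every plot, regardless of effect size.

We assume no ordering, since laboratories disagree on whether the high-pass P100 is earlier or later, and smaller or larger. One window, initially 60 to 140 ms, will be extended until every condition's peak has room on both sides.

For each participant, condition and electrode, we will record the amplitude and latency of the highest local maximum, confirming that it precedes the N170 at P7/P8. Absent peaks will be flagged and examined for reversal. Repeated-measures analyses will include sleep, spatial frequency and hemisphere.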